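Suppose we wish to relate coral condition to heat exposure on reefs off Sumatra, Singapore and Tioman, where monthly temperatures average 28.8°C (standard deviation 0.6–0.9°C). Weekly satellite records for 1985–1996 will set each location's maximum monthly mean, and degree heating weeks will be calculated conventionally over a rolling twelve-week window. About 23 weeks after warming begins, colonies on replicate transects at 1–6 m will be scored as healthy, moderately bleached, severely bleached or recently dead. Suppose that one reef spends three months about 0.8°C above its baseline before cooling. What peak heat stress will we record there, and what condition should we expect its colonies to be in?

Your index responds only to weeks at least 1°C above the maximum monthly mean. Smaller anomalies contribute nothing, however long they last, so a steady 0.8°C excess looks identical to no warming at all. Yet twelve such weeks add up to 9.6°C-weeks, compared with the usual guide values of 4 for significant bleaching and 8 for severe bleaching with mortality. Weekly fluctuations might push two or three weeks over the cutoff, but that would record only roughly 2–4°C-weeks.

Could the omitted heat be harmless? The cutoff is a convention, and corals have no physiological switch at exactly 1°C. With a standard deviation of only 0.6–0.9°C, these reefs normally experience a narrow range, and three months well above their usual warmest month is substantial exposure. The guide values don't transfer directly to a sum without the cutoff, and species, turbidity and past bleaching will affect severity, but a zero gives little reassurance.

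Timing could also hide some damage. Week 23 falls about ten weeks after cooling, when mildly affected colonies may have regained colour and early deaths may be overgrown by algae.

You will record a peak of zero, or a few degree heating weeks if temperatures fluctuate, but should nevertheless expect bleaching. The likeliest picture is a mixture of healthy or recovering colonies, some still bleached, and some recent deaths among susceptible taxa. Calculate a second index summing all positive anomalies over twelve weeks, about 9.6°C-weeks here, and report both. If possible, add a survey near peak warming.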